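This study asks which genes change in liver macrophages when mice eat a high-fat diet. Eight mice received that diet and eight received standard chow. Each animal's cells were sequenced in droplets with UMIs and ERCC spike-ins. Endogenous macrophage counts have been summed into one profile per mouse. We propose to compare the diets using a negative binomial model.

Fit the negative binomial model as proposed, estimating dispersion from the mouse profiles. We will filter weakly expressed genes, normalise library sizes, and fit variance = μ + φμ² in edgeR, where μ is the expected count and diet is in the design. We will report fold changes at a 5% false discovery rate.

Fitted dispersion causes trouble when it stands for technical noise in a search for variation among single cells. There, noisy spike-ins, depth differences and real biology can each raise the curve, and a depth-adjusted Poisson baseline without spike-ins is preferable. Agreement between labs on that baseline is incomplete, so anyone using it should check a homogeneous RNA control.

Here each observation is a whole mouse. A diet effect must stand out against ordinary differences between animals, so biological variance belongs in the null model. A Poisson test would omit it and produce many false positives. The ERCCs play no part in our estimate. We will inspect the dispersion plot and sample clustering, then proceed normally.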